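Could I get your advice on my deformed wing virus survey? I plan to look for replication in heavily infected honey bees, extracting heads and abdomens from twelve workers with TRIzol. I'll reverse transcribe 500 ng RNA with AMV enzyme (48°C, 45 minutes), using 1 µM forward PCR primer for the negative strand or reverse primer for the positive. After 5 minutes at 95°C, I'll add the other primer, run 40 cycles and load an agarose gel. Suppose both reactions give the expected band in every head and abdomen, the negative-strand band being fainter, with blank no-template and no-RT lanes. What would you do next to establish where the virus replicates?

The control I'm missing is a reverse transcription with enzyme but no primer. Your strand assignment assumes that only the added primer starts cDNA synthesis, but viral RNA can prime itself through hairpins, and small RNA fragments in the extract can prime it too. Once both primers are present, cDNA from either strand gives the same PCR product. Blank no-RT and no-template lanes can't reveal this.

Would there be enough to matter? In heavily infected bees, very probably. Positive strands greatly outnumber negative strands, and 40 cycles will detect even a tiny falsely primed fraction. Running AMV at 48°C won't eliminate it. A fainter band in every sample is just what that artefact would produce, so although the virus may well replicate in both sites, this gel wouldn't establish it.

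I'd repeat the reverse transcription with a forward primer carrying a nonviral 5′ tag, ideally using a thermostable enzyme at 55°C or above. Remove leftover primer with exonuclease I and a cleanup, then run qPCR with the tag primer and the viral reverse primer. Include a no-primer reaction for each extract, plus DNA-free synthetic positive strand at your highest viral load to measure false signal. A negative-strand dilution series will give you the sensitivity.

Count a head or abdomen as supporting replication only where the signal clearly exceeds those backgrounds, then use strand-specific in situ hybridisation to find the tissues involved.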